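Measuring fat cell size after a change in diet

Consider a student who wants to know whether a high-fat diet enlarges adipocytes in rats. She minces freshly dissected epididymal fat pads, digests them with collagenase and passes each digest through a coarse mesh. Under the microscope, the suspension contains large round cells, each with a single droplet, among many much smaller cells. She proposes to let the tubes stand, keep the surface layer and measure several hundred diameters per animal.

Her proposal is sound, and the deciding fact is the source of the cells. Adipocytes differentiated in a dish have unpredictable buoyancy. Some cultures supply a floating layer, while six-day OP9 cultures can sediment even their largest cells, for reasons still unresolved. Such preparations require an examination of both fractions before either is thrown away.

These rat cells, however, are mature adipocytes released directly from a fat pad. Cell density is approximately 0.91f + 1.06(1 − f) g/mL, where f is the fraction of the volume occupied by lipid. A droplet spanning 95% of a cell's width gives f of about 0.86 and a density near 0.93 g/mL, well below that of buffer. Ordinary flotation therefore applies.

She should allow a few minutes for the cells to rise, withdraw the underlying liquid and sediment, and wash the layer two or three times in warm buffer. Wide-bore pipettes limit breakage. She can then photograph the cells promptly, exclude free oil drops and compare the diets, treating each animal as one replicate.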